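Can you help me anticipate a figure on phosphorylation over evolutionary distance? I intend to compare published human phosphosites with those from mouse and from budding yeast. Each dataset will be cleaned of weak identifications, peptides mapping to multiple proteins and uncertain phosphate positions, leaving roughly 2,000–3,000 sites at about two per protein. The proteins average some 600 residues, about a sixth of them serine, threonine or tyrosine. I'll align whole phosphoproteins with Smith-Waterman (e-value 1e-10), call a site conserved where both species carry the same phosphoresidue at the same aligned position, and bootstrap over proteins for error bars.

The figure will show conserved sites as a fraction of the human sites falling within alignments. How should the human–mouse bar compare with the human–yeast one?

My first concern is sparse sampling. A few thousand sites cover a small part of each phosphoproteome, so a conserved site will often be missing from the other list. Could that flatten both bars to chance? Two sites among about 100 serines, threonines and tyrosines gives a 2% chance that a retained residue is listed by coincidence. Allowing for substitutions, I get rough backgrounds of just under 2% for mouse and under 1% for yeast.

To erase the contrast, detection would have to be nearly random within proteins, and I doubt that it is. Human and mouse orthologues often yield identical tryptic peptides, are targeted by the same kinases, and favour the same well-occupied, easily detected sites. The denominator also helps, because it already excludes proteins with no aligned phosphoprotein partner. Different tissues and enrichment methods will reduce the overlap, but should leave it well above chance.

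I also wonder whether that denominator flatters yeast, since only its most conserved proteins and regions align. It does somewhat, retaining sites such as those in kinase activation loops while dropping many disordered tails. But yeast alignments still have only roughly 30–50% identity, against 85–90% for mouse orthologues, so this should narrow the gap without closing it.

I expect the human–mouse bar to be clearly higher, probably severalfold. My rough guess is 10–30% or somewhat more for mouse and a few percent for yeast, whose error bar will be wider relative to its height. I would label the axis as observed phosphosite overlap, since incomplete coverage makes both bars underestimate true conservation.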